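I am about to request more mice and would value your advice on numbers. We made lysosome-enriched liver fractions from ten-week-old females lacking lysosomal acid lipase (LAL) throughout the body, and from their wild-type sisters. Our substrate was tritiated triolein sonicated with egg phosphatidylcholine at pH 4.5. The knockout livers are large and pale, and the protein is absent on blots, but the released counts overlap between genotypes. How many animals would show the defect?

Extra mice will not help with that substrate. LAL works poorly on phosphatidylcholine-only droplets, whereas other acid lipases remain active, so knockouts can read about 100% of wild type.

Reassay your existing fractions with negatively charged phospholipids, using 300 µM triolein, 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. Run the old emulsion alongside to confirm that the gap opens. From the new difference Δ and standard deviation SD, request roughly 16(SD/Δ)² + 1 mice per genotype for 80% power. Afterwards, use your original recipe only to investigate the remaining lipases.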